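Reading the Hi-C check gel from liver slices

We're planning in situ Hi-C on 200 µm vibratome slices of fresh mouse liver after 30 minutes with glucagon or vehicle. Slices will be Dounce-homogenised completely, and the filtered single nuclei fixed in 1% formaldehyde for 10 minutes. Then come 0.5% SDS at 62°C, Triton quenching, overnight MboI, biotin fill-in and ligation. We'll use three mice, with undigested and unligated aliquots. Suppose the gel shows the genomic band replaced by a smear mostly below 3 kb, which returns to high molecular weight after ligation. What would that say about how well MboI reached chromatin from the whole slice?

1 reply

It depends on whether a nucleus's original depth in the slice can still affect its exposure to the reagents. If you were fixing and digesting intact 200 µm tissue, the surface and core could receive different treatment. In your protocol, though, the slice is completely homogenised before formaldehyde is added. Fixative, SDS and MboI all meet a mixed suspension of single nuclei, so there is no tissue interior left to penetrate.

Selective loss is the next possibility, since a gel only reports on what reached the tube. Unbroken cores retained on the filter would matter, but thin slices of fresh liver are soft, and complete Douncing leaves little reason for recovery to vary with depth. Hepatocytes, many of them polyploid, will dominate the signal, just as they dominate the DNA of the starting tissue.

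Could something other than MboI produce the smear? Liver contains endogenous nucleases, and an overnight incubation would give them time. However, fixation followed by hot SDS should largely disable them, and randomly degraded DNA would not be expected to religate efficiently. An intact undigested aliquot followed by a smear that shifts back up is good evidence of restriction cutting with ligatable ends. It also shows that the Triton quenched the SDS adequately.

As for size, MboI sites occur every few hundred bases, but crosslinked chromatin is never cut at all of them, so a smear mostly below 3 kb is reasonable. A substantial population of inaccessible nuclei would leave DNA near the original genomic band, which in your scenario has gone. Glucagon could alter accessibility at particular loci, but that lies below a gel's resolution and does not undermine the bulk reading.

I would take that gel, with high confidence, to mean that MboI reached and cut the bulk of the chromatin from throughout the slice, and that ligation worked. With that pattern in both treatments across your three mice, carry on to library preparation as planned.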